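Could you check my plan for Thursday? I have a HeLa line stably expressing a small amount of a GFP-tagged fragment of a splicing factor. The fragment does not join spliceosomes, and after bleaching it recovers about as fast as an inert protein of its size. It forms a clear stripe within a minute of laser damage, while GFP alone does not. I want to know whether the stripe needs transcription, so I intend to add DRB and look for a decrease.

Go ahead as planned. DRB can complicate this test when most of a factor is busy splicing, because releasing those molecules can strengthen a stripe. Your fragment stays out of spliceosomes and already moves freely, so there is little to release.

Give 50 μM DRB or vehicle for about an hour, then irradiate at matched settings. After subtracting background, divide the stripe's fold change from baseline by that of the whole nucleus. A weaker stripe at comparable damage supports a need for transcription. An unchanged stripe argues against it, provided transcription was inhibited.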